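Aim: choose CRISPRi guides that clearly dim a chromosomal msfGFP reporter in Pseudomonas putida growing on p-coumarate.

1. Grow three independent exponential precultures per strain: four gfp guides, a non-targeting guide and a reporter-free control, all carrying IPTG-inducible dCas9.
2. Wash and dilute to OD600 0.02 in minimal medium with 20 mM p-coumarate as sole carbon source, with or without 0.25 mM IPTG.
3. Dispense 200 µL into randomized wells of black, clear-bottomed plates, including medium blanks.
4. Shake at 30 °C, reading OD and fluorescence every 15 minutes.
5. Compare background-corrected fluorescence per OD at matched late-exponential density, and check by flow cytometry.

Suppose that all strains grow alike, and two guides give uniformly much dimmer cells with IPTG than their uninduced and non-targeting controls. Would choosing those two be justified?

A cell entering this assay is washed, moved into a fairly concentrated aromatic substrate and induced at about the same time. It may pause while it adapts to p-coumarate, and it still carries the stable msfGFP made in the preculture. Because CRISPRi blocks new transcription without removing existing protein, dimming has to wait for growth. Going from OD600 0.02 to late exponential phase allows roughly four to six doublings, enough to dilute the inherited protein to a small fraction. Any remainder would understate repression, so it cannot explain the two successful guides.

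The cells might also be stressed by p-coumarate, dCas9 or falling oxygen in a 200 µL well, and oxygen shortage could slow chromophore maturation. However, the induced non-targeting strain experiences the same conditions, all strains grow alike, and comparisons are made at matched density. There is little reason for those stresses to dim only two strains, and only with IPTG. Sampling before stationary phase also means that the cells are still using the carbon source of interest when measured.

Optical background deserves a look because P. putida can secrete fluorescent pyoverdine, and the medium changes as p-coumarate is consumed. Both compounds absorb mainly at shorter wavelengths than those used to excite GFP, and the reporter-free strain tracks their contribution. Flow cytometry adds a measurement largely independent of the medium, and the uniform shift argues against a substantial population escaping repression. A short wait before cytometry is unlikely to matter, since existing GFP persists and recovery from repression takes time. Leaky dCas9 expression would only narrow the gap between induced and uninduced cells.

Choosing those two guides is justified, and the work should go ahead as planned. The risk that their dimming reflects growth state or an optical artefact appears low, and confidence is high that they clearly repress the reporter during growth on p-coumarate.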